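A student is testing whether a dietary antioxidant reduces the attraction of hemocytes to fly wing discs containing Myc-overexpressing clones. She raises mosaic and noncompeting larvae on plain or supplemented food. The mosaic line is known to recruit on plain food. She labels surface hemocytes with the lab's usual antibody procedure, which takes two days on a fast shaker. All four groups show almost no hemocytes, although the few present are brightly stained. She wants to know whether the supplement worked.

She should repeat the experiment with gentler, calibrated washing before judging the supplement.

Question 1. Why are her present counts uninformative?

Answer. Even the known recruiter is bare. Hard shaking probably removed recruited cells along with incidental ones, leaving no signal for the diet to reduce.

Question 2. Would omitting washes be fairer, given that groups lose cells unequally?

Answer. No. Unequal retention is the quantity of interest. Without washing, a large and unpredictable load of lightly stuck cells obscures it.

Question 3. How should she choose her conditions?

Answer. Using a nuclear reporter, she should fix plain-food discs of both genotypes in 4% paraformaldehyde for 30 minutes at room temperature. She then counts after zero through five 10-minute washes, slowly rotated in PBS with 0.1% Tween-20. Around three or four should leave controls consistently sparse and mosaics still populated. Laboratories disagree on this pattern, so she must confirm it. She then processes new larvae from all four groups identically and reports wash-resistant cells per disc with the washing details.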